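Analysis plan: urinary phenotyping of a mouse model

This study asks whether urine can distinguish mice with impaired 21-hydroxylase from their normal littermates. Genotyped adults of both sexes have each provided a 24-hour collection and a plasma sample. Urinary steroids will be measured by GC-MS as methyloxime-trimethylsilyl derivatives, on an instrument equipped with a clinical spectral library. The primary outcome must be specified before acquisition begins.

Primary outcome. In both sexes, we will measure tetrahydroprogesterone bearing three additional hydroxyl groups, provisionally assigned to positions 6, 11 and 16. Lacking adrenal CYP17A1, adult mutants accumulate progesterone, which they then hydroxylate extensively. Targets inferred from patients carry too few hydroxyls to capture this product.

Secondary outcome. Reduced tetrahydrocorticosterone will count as supporting evidence in females only. Males have undetectable levels regardless of genotype.

Peak selection. We will acquire full scans, retain peaks without library matches, and contrast genotypes separately by sex. Candidates must be enriched in mutants and consistent with C21H34O5. The calculated derivative ions, m/z 683, 652 and 562, will guide the search. Because tetrahydrocortisol is an isomer, assignment will also require review of the complete spectrum and retention index. Quantifier and qualifier ions will come from the observed spectrum.

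Validation. Diagnostic accuracy is not established, so cutoffs for each sex will be tested in separate genotyped animals and compared with plasma progesterone. Unless an authentic standard is obtained, we will report a provisional identity and semiquantitative concentrations.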